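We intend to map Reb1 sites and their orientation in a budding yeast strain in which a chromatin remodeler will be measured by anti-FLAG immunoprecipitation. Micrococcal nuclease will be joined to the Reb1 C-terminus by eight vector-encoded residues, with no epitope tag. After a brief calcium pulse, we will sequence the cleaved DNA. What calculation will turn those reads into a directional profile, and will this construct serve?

Begin with the requirement that the fusion must cut. Removing 3×FLAG to reduce the standard 33-residue linker to eight can abolish cleavage, as it does for Rap1. C-terminally tagged Reb1, however, cuts essentially alike with either linker. Since FLAG is needed for the remodeler, the short version is the right choice.

The calculation follows from how the reads are produced.

1. Calcium activates the nuclease beside bound Reb1, so fragment ends accumulate near occupied motifs. Treat permeabilized cells with 2 mM calcium at 30°C for about 30 seconds, and call sites from that sample.
2. A deeper library yields more ends everywhere. Remove that dependence by calculating E = ends per base × genome size ÷ mapped fragments.
3. Accessible DNA also attracts untargeted cuts. We assume that free nuclear nuclease represents these, giving the corrected signal D = E(Reb1) − E(free).
4. Motifs lie on either strand. Turn all strong matches (p < 0.001) to face the same way, then average D over a 100 bp window.

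An excess on one flank indicates orientation, and for Reb1 it should lie upstream. Build the eight-residue fusion as planned.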